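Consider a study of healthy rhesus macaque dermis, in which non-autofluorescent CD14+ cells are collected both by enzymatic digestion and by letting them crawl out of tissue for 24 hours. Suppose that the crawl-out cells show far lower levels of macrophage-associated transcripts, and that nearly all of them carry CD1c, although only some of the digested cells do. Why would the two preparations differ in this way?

The preparations may contain different cells. In healthy human dermis, CD1c+ dendritic-like cells can emigrate while CD1c− macrophage-like cells stay, so that a change in mixture resembles maturation. Higher CCR7 expression is one possible reason. Even in humans, direct evidence is sparse and laboratories report differing results, so in macaques this is a risk to test. Count both subsets in fresh dermis, all emigrants and the residual tissue, keeping the CD1c− fractions. If the CD1c− cells are still in the tissue, compare only CD14+CD1c+ cells across preparations before claiming any change of state.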